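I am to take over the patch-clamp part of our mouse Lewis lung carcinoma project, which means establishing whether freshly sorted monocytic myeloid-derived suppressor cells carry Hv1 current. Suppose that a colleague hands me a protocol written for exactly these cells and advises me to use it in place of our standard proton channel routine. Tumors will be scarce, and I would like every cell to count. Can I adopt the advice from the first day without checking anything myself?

No, I need one short pilot, because the advice is to do without tail reversal. These cells have small Hv1 currents, often under 100 pA, with about a third of the density found in granulocytic cells. That much I can rely on. It is less certain that their tails are too small to use, and reversal is my evidence for proton selectivity.

So I will give a few cells short and 500 ms prepulses, with and without ClGBI, and look for distinct, blocker-sensitive tails whose reversal moves with bath pH. I won't insist on 59 mV per unit, since even granulocytic cells manage only about 40.

For the main recordings, I need to do five things.

1. I will make sodium- and potassium-free solutions containing 75 mM NMDG and 180 mM buffer, using MES at pH 6.2 in the pipette and HEPES at pH 7.4 in the bath. Every 10–15 seconds I will apply a two-second ramp from −60 to +150 mV.
2. I will give each sweep its own leak line, fitted from −60 to −30 mV and subtracted across the whole trace. My amplitude will be the mean of two or three corrected sweeps near +145 mV.
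3. I will perfuse pH 6.4, 6.2 and 5.7, then return to 7.4, expecting the current to fall and recover.
4. I will find thresholds with step families. They should start near −15 mV and climb some 40 mV per unit of acidification.
5. I will finish with 200 µM ClGBI during ramps, expecting about a quarter of the current to remain. It goes last because washout is slow in granulocytic cells, and block alone won't settle identity.

If the pilot gives good tails, reversal stays in. If it doesn't, I will keep the cells, identify Hv1 from gating and block together, and write that selectivity was not measured.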